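A procedure that removes unwanted material may also remove vulnerable parts of the specimen. In ancient DNA libraries, enzymes aimed at uracil in adaptor by-products also attack the sample's own uracils. The damage pattern used to authenticate the DNA can disappear from one end, although the library otherwise looks healthy.

Loss need not involve digestion. Antibody fragments bound to an influenza antigen are purified before electron microscopy, and weak binders possibly detach along the way. Sites that vaccination has boosted can then be missing from the map. Either way, an incomplete record appears complete.

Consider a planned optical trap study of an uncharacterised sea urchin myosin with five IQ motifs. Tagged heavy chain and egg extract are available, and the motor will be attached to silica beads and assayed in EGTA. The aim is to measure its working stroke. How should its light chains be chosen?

Fishing in the extract requires separating bound from free protein, which favours lasting attachments. The heavy chain corresponds to the antigen, and washing to the purification or digest. An overlooked chain could leave the lever floppy and the measured stroke too short.

This remains a suspicion, prompted by myosin-19. There, EGTA pulldowns show only the tightest chain, probably shedding the calmodulin that appears to occupy most sites during movement in EGTA. Compare pulldowns in 1 mM calcium and 1 mM EGTA, retaining candidates from both. Before trapping, titrate calmodulin (0–10 µM) and each candidate into gliding assays, separately and together, because oversupplying the enriched chain can reduce speed.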